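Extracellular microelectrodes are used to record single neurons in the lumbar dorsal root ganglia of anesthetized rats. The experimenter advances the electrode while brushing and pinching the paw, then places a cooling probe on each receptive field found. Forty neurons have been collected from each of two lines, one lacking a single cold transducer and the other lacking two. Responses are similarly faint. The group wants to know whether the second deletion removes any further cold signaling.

Pinching selects neurons without regard to cold response. A mechanosensitive class comprising 3% therefore goes unsampled with probability 0.97⁴⁰, or about 30%, however strongly it fires. Losing it could leave the two datasets indistinguishable.

Detection improves when cold itself selects the neurons. In every genotype, run separate electrode tracks with the paw at 33–35°C, passing ice close without contact and verifying that the skin cools. Match search effort, log negative sites, and characterize each find with controlled cooling. This selection favors vigorous cells, so only the mechanical sample estimates prevalence.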